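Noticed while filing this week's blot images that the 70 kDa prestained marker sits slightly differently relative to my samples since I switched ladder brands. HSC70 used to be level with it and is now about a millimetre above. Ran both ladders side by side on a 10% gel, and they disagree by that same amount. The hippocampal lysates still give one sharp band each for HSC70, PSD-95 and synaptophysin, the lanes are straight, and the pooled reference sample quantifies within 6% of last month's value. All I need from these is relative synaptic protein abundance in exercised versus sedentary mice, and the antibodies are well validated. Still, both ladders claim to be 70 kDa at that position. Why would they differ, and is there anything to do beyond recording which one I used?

Nothing is wrong, and recording the ladder's brand and lot is all you need to do. Prestained markers are proteins with dye attached, which changes their migration. Manufacturers use different proteins, dyes and calibration conditions, so "70 kDa" is an approximate apparent size, and a millimetre of disagreement on a 10% gel is ordinary.

Your side-by-side run accounts for the whole shift, while the sharp bands and stable pooled reference show that the assay is behaving as before. Marker position doesn't enter into your comparison of exercised and sedentary mice, so carry on quantifying. File the two-ladder image with your blots, and if you cut membranes between HSC70 and PSD-95, use it to adjust where you cut.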